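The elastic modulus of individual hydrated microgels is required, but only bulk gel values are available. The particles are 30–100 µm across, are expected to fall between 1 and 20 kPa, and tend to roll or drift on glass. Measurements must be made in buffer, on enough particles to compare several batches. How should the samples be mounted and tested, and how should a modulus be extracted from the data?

Use colloidal probe AFM in buffer, with the particles attached to a coated glass dish. For anionic gels, apply 0.01% poly-L-lysine for 30 minutes, rinse, let the particles settle for 30 minutes and wash gently. Neutral gels are better trapped in microwells. Equilibrate all batches overnight in the same buffer and never let them dry.

Choose a 10 µm sphere on a cantilever near 0.1 N/m. Calibrate the spring constant thermally and the sensitivity on glass in buffer. Measure each particle's diameter, then record three to five curves at its apex at 1–2 µm/s, indenting 0.5–1 µm. Check a slower speed for rate dependence, and passivate the probe with PEG if it sticks.

Subtract cantilever deflection from piezo travel to obtain indentation, δ. Fit the approach to the Hertz model, F = (4/3)[E/(1 − ν²)]R^(1/2)δ^(3/2), where 1/R = 1/R(probe) + 1/R(particle). Fit the contact point too, and state the assumed ν, usually 0.5. Use a double contact correction for small, loosely attached particles, which also compress underneath.

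Measure 20–30 particles per batch, averaging each particle's curves and treating independent batches as replicates. Plot modulus against diameter to expose possible artefacts.

If mounting fails or AFM is unavailable, micropipette aspiration suits this range and holds the particle for you.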